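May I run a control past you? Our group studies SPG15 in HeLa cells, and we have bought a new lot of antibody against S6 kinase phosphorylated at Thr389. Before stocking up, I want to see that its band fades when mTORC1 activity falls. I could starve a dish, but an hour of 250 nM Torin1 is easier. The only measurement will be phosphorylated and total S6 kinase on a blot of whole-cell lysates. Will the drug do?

Yes, use Torin1. The choice between drug and starvation matters when you are asking what gets recruited to lysosomes. In cultured human cells, starvation brings the AP-5/SPG11/SPG15 complex onto them, while Torin1 or rapamycin sends it off, so a drug-treated dish gives the wrong picture of where SPG15 goes in a starved cell.

Your measurement, though, is phosphorylation of an mTORC1 substrate in a whole-cell lysate. All you need is a sample in which that kinase is inactive, and Torin1 inhibits it directly. Nothing you will conclude about the antibody depends on which proteins sit on lysosomes.

Give one dish 250 nM Torin1 and another the same volume of vehicle, both in complete medium, for 1 h at 37°C. Lyse on ice in your usual buffer with protease and phosphatase inhibitors, load equal protein, and probe for phosphorylated and total S6 kinase. Accept the lot when the vehicle lane shows a clear phospho band that largely disappears with Torin1 while total S6 kinase stays similar.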